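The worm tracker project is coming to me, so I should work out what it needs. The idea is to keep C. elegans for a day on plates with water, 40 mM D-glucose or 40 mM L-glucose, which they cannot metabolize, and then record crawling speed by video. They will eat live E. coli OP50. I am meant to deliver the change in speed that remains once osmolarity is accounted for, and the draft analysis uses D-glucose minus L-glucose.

That subtraction assumes L-glucose does nothing except add dissolved particles. I know of a readout in this animal where the assumption fails. A day on 40 mM L-glucose lowers a reporter for the insulin-like gene ins-1 in the BAG sensory neurons, as D-glucose does, and equimolar sorbitol does not.

Whether crawling speed follows that pattern is an open question. If it does, the two sugars could look alike, and I would wrongly write off their effect as osmotic. One more plate type lets me find out, so I will include sorbitol from the start.

I need 1 M stocks of all three solutes. I will spread 400 µL of stock or water per 10 mL plate, dry for 24 hours, seed with OP50 and leave two nights at room temperature. Mid-fourth-stage larvae will go onto all four conditions together for 24 hours at 20°C. I will shuffle the recording order and treat plates as my replicates.

Then I want confidence intervals for four differences, namely each glucose against water and each against sorbitol. Merely finding no significant sorbitol effect would tell me little with a measure as variable as speed.

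I can fix my decisions now:

- If L-glucose differs from both water and sorbitol, I will report D-glucose minus sorbitol.
- If all three solutes change speed similarly, I will suspect osmolarity and confirm it with a chemically unrelated solute.
- If only D-glucose changes speed, the draft subtraction is fine at this dose.
- If sorbitol is too uncertain to interpret, I will try an unrelated solute first.

If I come to suspect that the lawn is eating the solutes, I can try the whole set again on bacteria killed at 65°C for 40 minutes. Today I will make the sorbitol stock and add a fourth group to the tracker schedule.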